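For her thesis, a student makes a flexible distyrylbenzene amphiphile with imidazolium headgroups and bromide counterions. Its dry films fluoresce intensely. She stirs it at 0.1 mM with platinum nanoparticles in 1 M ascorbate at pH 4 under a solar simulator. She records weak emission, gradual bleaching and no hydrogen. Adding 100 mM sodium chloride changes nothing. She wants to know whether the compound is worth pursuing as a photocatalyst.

Question 1. Do these results rule the compound out?

Answer. No, because she has probably tested only dissolved molecules, whose movement drains the excited state. Assembly depends on which anion is present. Chloride and bromide pair weakly with the headgroups, and abundant ascorbate can hold the dye in solution however high the ionic strength.

Question 2. What experiment should come next?

Answer. She should titrate a charge-diffuse anion into that same medium, tracking fluorescence quantum yield to its plateau and verifying particles microscopically. A sensible first trial is 25 mM sodium iodide, which leaves platinum able to produce hydrogen. She should then purge, illuminate and compare with a water-only addition. After filtration, the solid should carry the activity.

Question 3. Would heating to 95 °C and cooling slowly improve the particles?

Answer. Probably not. Larger annealed crystals may give only about a tenth as much hydrogen as those precipitated promptly by salt, despite remaining fairly bright. That estimate comes from just one dye family, so she should measure hydrogen from both preparations.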